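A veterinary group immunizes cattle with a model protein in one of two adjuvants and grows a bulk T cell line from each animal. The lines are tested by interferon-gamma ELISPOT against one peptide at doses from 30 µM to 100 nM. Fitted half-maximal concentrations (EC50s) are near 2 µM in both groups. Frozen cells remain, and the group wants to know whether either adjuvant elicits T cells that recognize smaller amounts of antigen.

Question 1. Do the similar EC50s settle the matter?

No. A bulk line mixes clones, and the majority determines its midpoint. Suppose a tenth of the responders have a midpoint of 2 nM and the rest 2 µM. With unit slopes, EC50 slips only to 1.6 µM, although the dose giving 5% of maximum drops about fiftyfold.

Question 2. What should the group measure next?

It should retest equally expanded lines down to about 10 pM, starting near 30,000 cells per well in duplicate, with several peptide-free wells. The prespecified endpoint is the lowest dose whose raw count is at least double background and about five spots above it, with the higher doses also positive. A Mann–Whitney test compares the adjuvants, counting lines positive at the bottom as ties.

Question 3. Would lower endpoints prove higher avidity?

They would not do so alone, since doubling response size can halve an endpoint. Backgrounds and specific-cell frequencies should be comparable, and the low-dose tail should remain when counts are expressed as percentages of each line's maximum. The approach has little validation, so some titrations should be repeated.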